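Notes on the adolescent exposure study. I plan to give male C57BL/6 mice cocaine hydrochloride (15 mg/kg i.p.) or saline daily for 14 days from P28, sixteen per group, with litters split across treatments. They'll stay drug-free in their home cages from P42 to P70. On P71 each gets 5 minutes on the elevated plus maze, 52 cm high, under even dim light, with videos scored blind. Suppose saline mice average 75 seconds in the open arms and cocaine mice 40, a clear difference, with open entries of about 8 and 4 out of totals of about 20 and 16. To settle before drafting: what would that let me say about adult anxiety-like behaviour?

Your cocaine mice make 20% fewer total entries, so it's worth asking whether they simply move less. A general slowdown of that size would take open entries from 8 to about 6.4 and closed entries from 12 to about 9.6. Instead, closed entries are 12 in both groups, and the whole deficit lies in the open arms, whose share of entries falls from 40% to 25%. Open visits last about 9 to 10 seconds in both groups, so the mice are choosing to go out less often. For reduced movement to explain that, activity would have to roughly halve, which the closed entries contradict. Open time, at 25% versus 13% of the session, is also clear of floor and ceiling.

Lingering drug is no better an explanation. Cocaine's half-life in mice is roughly tens of minutes and acute withdrawal lasts days, against your gap of about 30 days.

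You could say that repeated adolescent cocaine increased anxiety-like behaviour on the elevated plus maze in adult male C57BL/6 mice after a month of abstinence. Report open time and percentage open entries alongside the unchanged closed entries. Claiming that adolescence is especially vulnerable would need an adult-exposed comparison.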